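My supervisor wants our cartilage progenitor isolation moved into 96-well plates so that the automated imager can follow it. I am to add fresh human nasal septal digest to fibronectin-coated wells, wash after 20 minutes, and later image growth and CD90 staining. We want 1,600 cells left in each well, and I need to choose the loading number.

The obvious choice is 16,000, assuming articular-style attachment of 10%. However, about half of septal cells can bind, which would overcrowd my wells fivefold. I will load 1,600/0.55, roughly 2,900, and image immediately after washing, since results vary among laboratories.

Unattached and unsorted cells get wells at matching density. They will probably grow and acquire CD90 similarly, so staining cannot establish enrichment. Nor has attachment been shown to improve matrix over unsorted cells. With collagen findings and unattached cells' multipotency unresolved, I will compare collagens, differentiation and three-dimensional matrix in all three.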